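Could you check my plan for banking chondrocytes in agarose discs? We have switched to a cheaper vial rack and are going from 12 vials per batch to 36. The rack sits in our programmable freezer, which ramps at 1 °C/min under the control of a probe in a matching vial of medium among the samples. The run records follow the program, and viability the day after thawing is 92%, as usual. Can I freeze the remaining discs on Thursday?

Yes, go ahead on Thursday. A new holder or larger load matters in passive freezing, where insulation and thermal mass set the cooling rate. There you would log a dummy vial first, because overly fast cooling can leave cells that look alive the next day but later stall or die. Your freezer regulates the ramp from a probe among the samples, and its records already show the intended curve. Keep the same program, file each run record, and apply your usual post-thaw checks. The rack needs no separate cooling trial.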